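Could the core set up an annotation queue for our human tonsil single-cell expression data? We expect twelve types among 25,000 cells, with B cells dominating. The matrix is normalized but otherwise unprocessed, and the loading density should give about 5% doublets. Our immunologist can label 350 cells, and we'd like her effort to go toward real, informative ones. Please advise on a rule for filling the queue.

From the core: You want examples that are both informative and real, and it is tempting to get both with a single dial, set high but short of the top. The trouble is that oddities and valuable cases can look equally puzzling. A setting that dodges one probably dodges the other, while also giving a narrower view than a lottery would.

For tonsil, that would mean queuing cells around the 75th entropy percentile to avoid doublets, and probably missing minority types and fine B-cell distinctions too. The reason remains a hypothesis, but even in cleaned data this apparent compromise gives lower accuracy than a random queue.

We therefore recommend two separate operations. First, run doublet detection and remove the flagged cells, since the evidence for our selection rule comes from cleaned data. Then seed a random forest, on about 20 principal components, with roughly 20 cells chosen by markers across your twelve types. Queue the ten highest-entropy cells, retrain once they are labeled, and continue to 350. Your immunologist should discard any surviving doublet when she sees it, without lowering the queue's uncertainty level.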